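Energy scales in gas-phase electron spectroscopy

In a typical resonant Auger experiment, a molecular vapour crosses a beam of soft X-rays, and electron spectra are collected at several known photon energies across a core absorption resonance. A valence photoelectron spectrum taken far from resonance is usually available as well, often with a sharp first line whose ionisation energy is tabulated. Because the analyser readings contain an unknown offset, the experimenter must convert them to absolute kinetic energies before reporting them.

These ions form through a core-excited state, in which the nuclei move before decay. That motion redistributes vibrational intensity, so the sharp origin may become unidentifiable although its binding energy is unchanged. Taking a higher vibrational line for it overestimates kinetic energies by roughly one to a few tenths of an eV.

The reference should therefore be the band whose envelope changes least, even when another is better known.

1. Calibrate the direct spectrum on its adiabatic origin.
2. At every photon energy, superimpose each isolated participator (one-hole) band on its direct counterpart, matching resolution and freeing height and offset.
3. Select the most stable band with a measurable, recognisable peak. Read that same peak's binding energy, BE_ref, from the direct spectrum.
4. Measure its resonant position, KE_ref, and add Δ = (hν − BE_ref) − KE_ref to the entire axis.

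Support for this practice is limited and qualitative, so repeat the selection for each molecule and edge. At fixed analyser settings, a Δ that tracks the absorption profile suggests a moving reference.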